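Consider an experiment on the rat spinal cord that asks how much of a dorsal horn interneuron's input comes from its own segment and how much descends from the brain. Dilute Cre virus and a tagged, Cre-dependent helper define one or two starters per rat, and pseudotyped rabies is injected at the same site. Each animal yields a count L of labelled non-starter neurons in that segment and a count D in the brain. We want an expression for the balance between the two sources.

The usual estimate, L/D, assumes that every tag-negative cell was labelled across a synapse. However, helpers, including split-ATG versions, can leak enough TVA without Cre to admit rabies directly while the tag remains undetectable.

Write L = T + B, where T counts transsynaptically labelled cells and B counts direct entries. Leaky cells apparently lack enough glycoprotein for distant spread, so D gains no such term. Thus L/D exceeds T/D by B/D. With few starters, B can be as large as T, doubling the ratio.

Removing Cre removes T and leaves B. Measure it in several no-Cre rats with identical batches, doses, coordinates, sampling and survival time, since B grows with time. Do not assume that mouse values transfer, and verify that control brains are unlabelled.

Averaging and rearranging gives mean T/mean D = (mean L − mean B)/mean D. Bootstrap both groups of rats for an approximate interval.

Because B varies between animals, also calculate (L − Bmax)/D using the highest control count. Retain rats with L ≤ Bmax as locally indistinguishable from background, and claim only conclusions that survive this subtraction.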